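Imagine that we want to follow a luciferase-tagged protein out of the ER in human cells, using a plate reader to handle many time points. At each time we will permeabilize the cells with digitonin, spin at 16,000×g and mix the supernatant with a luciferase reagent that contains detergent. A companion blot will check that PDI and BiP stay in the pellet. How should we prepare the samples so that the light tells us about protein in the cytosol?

Spin the supernatant again, at 100,000×g for 30 minutes at 4°C, before you add any reagent. Keep an uncleared aliquot and the new pellet, and read equal cell equivalents of all three.

Why bother? Small membranes sediment poorly at 16,000×g, and they can bring enclosed cargo with them. The detergent in your reagent opens them, so a reporter that never crossed a membrane shines just like one that did. Changing the detector does nothing about that. Your uncleared reading is an upper bound on the free reporter extracted.

Nor does the companion blot protect you, since PDI and BiP cannot reveal membranes that contain neither. Add ERGIC-53, a membrane protein that can reveal them, and add Hsp90. After the fast spin you want Hsp90 in solution and the other three absent.

Do this at least once for each reporter, cell line and treatment that alters trafficking. If the reporter stays soluble while ERGIC-53 clears, one spin will serve for that condition. If an appreciable share pellets, build your time course from cleared samples only.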